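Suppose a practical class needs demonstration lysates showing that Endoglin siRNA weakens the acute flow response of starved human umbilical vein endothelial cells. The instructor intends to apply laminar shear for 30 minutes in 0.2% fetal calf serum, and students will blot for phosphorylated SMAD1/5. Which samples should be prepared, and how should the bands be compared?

Each band reflects the siRNA, the medium and the time under flow. Fixing the last two isolates the siRNA's effect, but only for those conditions. A general claim would therefore also need 20% serum, where knockdown makes no detectable difference at 30 minutes and increases phosphorylation at 24 hours.

This demonstration concerns only the acute response of starved cells, so its conditions already match its claim. Prepare scrambled and knockdown lysates, static and sheared, as intended. Normalize each band to a loading control and compare the two flow-induced increases.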